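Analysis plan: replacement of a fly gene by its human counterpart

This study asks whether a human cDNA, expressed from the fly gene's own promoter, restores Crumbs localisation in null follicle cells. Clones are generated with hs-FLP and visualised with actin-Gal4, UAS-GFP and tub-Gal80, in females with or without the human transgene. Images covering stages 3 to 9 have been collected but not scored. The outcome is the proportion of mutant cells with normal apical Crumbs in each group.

**Primary analysis.** Chambers will be staged first, and only those before stage 6 will enter the main comparison. Pooling all green cells would be unsafe because older non-mutant cells can express GFP, probably through incomplete repression of actin-Gal4. They would have normal Crumbs, weakening the null phenotype and passing for rescued cells. Existing later images will be reported as having uncertain genotypes.

**Background labelling.** Since this concern comes from one unquantified observation, each group will have a counterpart lacking FLP, reared, stained and imaged identically. For each stage, the control green fraction L and experimental green fraction G will give the approximate mutant fraction, m = (G − L)/(1 − L), and contamination, f = 1 − m/G. About that fraction f of green cells could look normal without any rescue. These figures are guides only, assuming equal leakage and labelling of all mutants. No brightness threshold will be adopted unless it separates leaky cells from independently confirmed mutants, and patch size will not determine genotype.

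**Later stages.** Rescue from stage 6 onward will be assessed in new clones recognised by loss of ubiquitin-driven nuclear GFP. Ovarioles will be eased apart with needles and fixed before any pipetting, for which 1000 µl tips will be used.

**False clones.** Joint loss of GFP and Crumbs will not count as proof of genotype, because mechanical injury removes both and would resemble failed rescue. Scorers will look for a twin spot outside the polar and stalk cells, flag residual GFP or faded adjacent nurse cells, and exclude patches showing condensed DNA with diffuse nuclear signals. The sensitivity of that exclusion is unknown, so ovaries that cannot form clones will undergo the same handling and scoring.

**Interpretation.** Penetrance will be compared between markers at matching stages. Normal-looking mutants that vanish under independent marking will be attributed to probable mislabelling. Rescue will be concluded only if the transgene raises the normal proportion among reliably genotyped cells.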